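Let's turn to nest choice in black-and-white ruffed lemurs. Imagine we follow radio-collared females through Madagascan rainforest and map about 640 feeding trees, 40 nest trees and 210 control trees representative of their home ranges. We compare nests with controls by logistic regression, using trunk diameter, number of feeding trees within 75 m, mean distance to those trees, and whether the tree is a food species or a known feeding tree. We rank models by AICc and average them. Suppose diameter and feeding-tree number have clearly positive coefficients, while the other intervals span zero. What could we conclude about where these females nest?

My first thought is whether feeding-tree number and mean distance measure the same thing, so that one takes credit for the other. That would be a real concern with distance to the nearest feeding tree, which shrinks as density rises. Here, though, distance is averaged within a fixed 75 m circle. For randomly scattered trees, I expect about two-thirds of the radius, or 50 m, whether the circle holds three trees or thirty. Clumping could introduce some correlation, but it would need to reach roughly 0.7 or more to be troublesome, and nothing here suggests that. Collinearity also widens intervals, and the count effect is clearly positive anyway.

The two food variables overlap more directly, since a known feeding tree must belong to a food species. That could blur their separate coefficients, but many trees of food species will never have been recorded as feeding trees. I see little reason for this overlap to manufacture either positive result.

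Then I consider how much 40 nests can reveal. With five predictors, that is eight nests per predictor, which is workable for strong associations but could leave modest ones undetected. This limits what I can say about the intervals spanning zero without undermining the two clear effects.

I would conclude that, relative to trees available in their home ranges, these females nest in larger-trunked trees with more feeding trees within 75 m. There is no clear evidence that mean distance to those trees, or the nest tree's own status as a food species or feeding tree, matters in addition. The pattern fits mothers choosing substantial trees in food-rich neighborhoods, plausibly for secure support and short foraging trips, although those benefits were not themselves measured.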